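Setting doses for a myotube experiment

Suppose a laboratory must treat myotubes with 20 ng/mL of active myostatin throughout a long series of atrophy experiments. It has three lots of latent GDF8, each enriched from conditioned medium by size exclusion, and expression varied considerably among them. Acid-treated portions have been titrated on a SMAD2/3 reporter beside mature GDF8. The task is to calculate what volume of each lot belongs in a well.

Dosing volumes must rest on ligand-specific activity. Acid can reveal signaling by copurified host material, which mimics GDF8 in both latency and dose dependence. Lots matched on total response may therefore deliver unequal myostatin doses, with the poorest expresser likely to fall furthest short. This background is not well characterized and is often a minority of the signal, so it should be measured for every lot.

Each lot, a matched empty-vector purification and buffer are kept at pH 2.5 for an hour and neutralized. They are assayed below saturation, alone and with 100 nM GASP1, which must suppress a comparable GDF8 standard. After responses are converted to concentrations:

Stock activity = (unblocked equivalents − blocked equivalents) × dilution factor.

Volume to add = 20 ng/mL × final well volume ÷ stock activity.

The estimate requires consistent values across dilutions and recovery of standard from activated mock. Resistant activity should approximate the mock, and a lot dominated by it needs further purification. Reporter cells expressing the tolloid protease TLL2 confirm GASP1-sensitive activation independently of acid.

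Correcting the volume does not remove contaminants, so the myotube experiment also needs activated mock and GASP1 controls.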